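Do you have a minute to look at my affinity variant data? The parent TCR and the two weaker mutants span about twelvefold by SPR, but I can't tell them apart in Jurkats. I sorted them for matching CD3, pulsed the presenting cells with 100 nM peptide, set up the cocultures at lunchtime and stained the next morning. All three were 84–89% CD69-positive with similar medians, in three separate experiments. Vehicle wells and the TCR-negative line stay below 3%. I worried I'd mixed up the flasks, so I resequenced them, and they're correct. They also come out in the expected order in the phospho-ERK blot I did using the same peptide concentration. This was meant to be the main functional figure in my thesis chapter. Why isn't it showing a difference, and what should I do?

Your CD69 assay is almost certainly saturated, and the first thing I'd change is the overnight incubation. CD69 accumulates towards a plateau, so by morning the weaker TCRs have had time to catch up, especially with 100 nM peptide, and both percentages and medians converge. Phospho-ERK captures early signalling, which explains why it can still separate them at the same dose. Your controls and sequencing give no reason to doubt the lines.

I'd stain at about four hours and run a full peptide titration, from 1 µM to 0.1 pM in tenfold steps, with all three lines side by side. Keep the pulse, washes, cell numbers and ratio constant, and use one batch of pulsed cells per dose for all three. The best time varies between systems, so in the first run also stain plates at two, six and 20 hours, recording medians as well as percentages. Include plate-bound anti-CD3 for the same durations, since an overnight control could hide a generally sluggish line. Change tips between dilutions, as carryover can flatten the bottom of the curve.

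Pick a time when the parent is clearly above background but still rising, then repeat three times with threefold steps across the responsive range. Fit a four-parameter curve for each line in each experiment and compare log EC50 values, treating experiments as the replicates. I'd expect the mutants to shift to the right, though the shift needn't be twelvefold. If their maxima differ, compare the doses needed for the same response. Recheck CD3 on the day in unstimulated cells, since sorted lines can drift.

If the early curves still overlap, try IL-2 secretion or TCR downregulation, which generally need more stimulation than CD69. If your Jurkats express CD8 and this is a class I TCR, removing that help can also expose affinity differences. A phospho-ERK dose response by flow is a good fallback, given that you already see the ranking there. Overlap across full early curves could also be a real result, since functional sensitivity often plateaus above a certain affinity.

For the thesis, make the early dose responses the main figure, with EC50 plotted against SPR affinity and the blot alongside. Keep your three existing experiments, because they show that all the variants can eventually reach the same maximal CD69 response.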